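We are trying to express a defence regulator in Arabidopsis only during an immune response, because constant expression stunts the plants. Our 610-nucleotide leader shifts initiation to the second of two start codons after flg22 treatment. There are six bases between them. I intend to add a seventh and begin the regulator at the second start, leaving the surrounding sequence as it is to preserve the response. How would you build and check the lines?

I would change more of that junction. With only the seventh base, ribosomes that miss the first start will still make your regulator in untreated plants.

Keep the complete leader, and give the first start a strong consensus context, adenine-rich with a purine at −3. In the same construct, add 15 nucleotides, such as five histidine codons, to bring your gap from seven to 22. This pairing matters most, as neither edit can be trusted alone. The elicited response can survive a strong first start and the absence of the original coding region. Make sure no new start appears and the first start's frame does not terminate before the regulator begins.

Try a reporter first, with and without flg22, alongside frameshift-only, single-edit and in-frame controls. Look for more protein without more mRNA. Then assess stable regulator lines by immunoblot, growth and seed yield, since agroinfiltration may raise background.

Experience with this design extends to just one leader. If yours leaks or responds weakly, adjust the context and alter the spacer by whole codons.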